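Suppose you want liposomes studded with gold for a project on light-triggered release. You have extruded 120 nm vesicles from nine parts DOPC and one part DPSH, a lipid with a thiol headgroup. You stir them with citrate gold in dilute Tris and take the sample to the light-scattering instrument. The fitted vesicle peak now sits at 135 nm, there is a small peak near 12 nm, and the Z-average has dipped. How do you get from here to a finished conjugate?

A fitted vesicle peak can move upward even when nothing binds. Your small peak and lower average point to free gold. The phosphate in DPSH gives the membrane the same negative charge as the citrate particles, so the sulfur never gets close enough to bond. You have to make the vesicles positive first. Use DOPC, cationic DOTAP and DPSH at 65:25:10 by mass, and verify the sign by zeta potential. Then stir 100 µL of these liposomes, at 3 mg/mL, into 220 µL of colloid containing roughly 1 mM gold atoms, and keep stirring for two hours.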